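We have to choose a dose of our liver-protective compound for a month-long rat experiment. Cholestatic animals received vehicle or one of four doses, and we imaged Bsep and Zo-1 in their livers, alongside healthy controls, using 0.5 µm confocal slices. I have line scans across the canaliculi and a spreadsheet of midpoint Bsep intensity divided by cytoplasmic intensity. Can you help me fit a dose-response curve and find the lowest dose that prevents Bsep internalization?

Your numerator comes from the midpoint, where a 0.5 µm slice can contain either microvilli or empty lumen. That is probably why such ratios separate groups poorly, and it could obscure your dose response.

Rescore before fitting. Keep scans with two resolved Zo-1 peaks of similar height, and ignore the center. Sum Bsep in 0.5 µm windows centered on both peaks. Divide by the combined signal from the next 0.5 µm outward and a deeper 1 µm cytoplasmic window on both sides. Confirm that vehicle-treated rats score below healthy ones, then fit animal means against dose.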